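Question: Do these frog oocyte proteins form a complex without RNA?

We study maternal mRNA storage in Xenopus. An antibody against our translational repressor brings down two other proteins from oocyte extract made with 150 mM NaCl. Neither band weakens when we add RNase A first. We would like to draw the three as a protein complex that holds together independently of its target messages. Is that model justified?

Best answer: RNase can only break a bridge that it can reach, and compact mRNA-protein particles can apparently hide their RNA at ordinary salt levels. Whether yours do needs checking, as support for this comes from limited work in cultured cells. Incubate extract with and without 100 µg/mL RNase A at each of 150, 450 and 600 mM NaCl, then immunoprecipitate. Normalize each partner to recovered repressor and compare samples of equal salt. If the enzyme releases a partner only at high salt, draw RNA between them. If salt removes it without enzyme, that condition cannot settle your model.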